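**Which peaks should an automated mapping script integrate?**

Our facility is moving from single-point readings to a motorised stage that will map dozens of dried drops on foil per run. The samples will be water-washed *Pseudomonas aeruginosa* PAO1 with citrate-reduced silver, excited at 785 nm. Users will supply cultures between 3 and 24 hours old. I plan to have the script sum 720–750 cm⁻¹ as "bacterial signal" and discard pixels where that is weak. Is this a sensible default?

**Best answer**

That filter could throw away perfectly good bacterial spectra. It assumes an adenine-related band always leads, but at 6 hours washed, dried PAO1 is dominated by pyocyanin. At 3 and 24 hours the pigment is insignificant, although the older broth is blue-green. Mapping samples the same deposit, so more pixels won't remove the effect, and asking users about colour won't predict it.

Save full spectra, and standardise what people submit. Confirm the timing in your own medium by mapping 3-, 6- and 24-hour harvests on three different days, all adjusted to OD 0.3 and washed three times.

Reserve stage positions for a pyocyanin standard, colloid alone and a wash control. Make the control by drying 60 µL of 0.22 µm-filtered final wash with 80 µL of colloid. Pigment confined to the cell drops is cell-associated, while pigment in the control calls for more washing and another run. Match pigment-free spectra to nucleobase standards.

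Finally, require one harvest time and OD 0.3 from all users, and set your integration windows from the bands you identified at that time.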